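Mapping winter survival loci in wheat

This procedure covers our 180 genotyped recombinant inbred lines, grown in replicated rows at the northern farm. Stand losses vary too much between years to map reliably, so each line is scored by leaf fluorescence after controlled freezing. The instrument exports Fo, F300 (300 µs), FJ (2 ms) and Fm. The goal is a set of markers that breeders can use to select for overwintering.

1. Harvest ten healthy leaves per line across replicates in late winter, following weeks of frost and preceding regrowth. Earlier scores reflect survival poorly, so even convincing loci could be irrelevant.
2. Standardize injury by bagging with ice and cooling in darkness from 0 to −18 °C. Hold four hours and rewarm to 2 °C, ramping at 1.5 °C per hour throughout. Read after 30 minutes of dark adaptation at room temperature.
3. Derive φPo = 1 − Fo/Fm, VJ = (FJ − Fo)/(Fm − Fo) and Mo = 4(F300 − Fo)/(Fm − Fo). Use trapping, φPo × Fo, electron transport, φPo(1 − VJ)Fo, and reaction-center densities, φPo(VJ/Mo)Fo and φPo(VJ/Mo)Fm, as traits. They rise with hardiness more consistently than Fv/Fm.
4. Before mapping, require all four to correlate negatively with dissipation, Fo(1 − φPo), across each date's line means. Other patterns suggest insufficient acclimation and call for later sampling.
5. Map the passing data, then compare contrasting marker classes in whole-plant regrowth tests, because the sign check has not been independently validated.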